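A label brings its own surfaces, which can block a molecule's contacts or supply new ones.

Microbiologists fuse an enzyme to bacterial proteins to report their delivery into host cells. Some proteins travel well only with the enzyme at one particular end, possibly because it otherwise hides a signal or upsets folding.

Chemists dye two kinds of peptide to watch them mix within fibers. Exchanging the dyes can change the apparent mixing, probably because each dye alters how its peptide associates. In both fields, a choice made for detection helps decide the result.

Exercise.

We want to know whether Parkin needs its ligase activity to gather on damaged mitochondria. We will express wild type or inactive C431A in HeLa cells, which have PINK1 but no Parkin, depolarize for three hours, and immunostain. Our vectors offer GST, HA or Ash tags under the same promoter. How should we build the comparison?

Solution. We must measure binding through an attachment that might itself affect binding. Like the enzyme's position or the dye assignment, the tag could decide the answer. Here, however, the property to vary is self-association: GST dimerizes, and Ash forms oligomers.

Parkin normally deposits ubiquitin, which PINK1 phosphorylates into further docking sites. Without this feedback, HA-tagged C431A is recruited poorly. GST or Ash restores visible recruitment, probably because each molecule docked on scarce phospho-ubiquitin brings companions. Catalysis would wrongly appear dispensable.

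Base the answer on HA, and run wild type and mutant with GST alongside to expose the rescue. Add A320R, which disrupts phospho-ubiquitin binding and should abolish it. Score over 100 cells per condition in each of three experiments, with vehicle controls. Save Ash-C431A for deliberately trapping fleeting E2 partners.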